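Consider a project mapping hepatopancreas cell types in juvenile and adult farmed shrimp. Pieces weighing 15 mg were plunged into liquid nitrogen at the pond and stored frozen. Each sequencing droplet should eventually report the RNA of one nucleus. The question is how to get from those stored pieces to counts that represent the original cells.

A useful droplet requires a nucleus that is both free and whole. Therefore, usable nuclei = starting nuclei × fraction released × fraction of those surviving × fraction recovered.

Detergent normally raises the release term by dissolving cell membranes. Here, freezing and thawing in buffer have already done that job. Adding the conventional Tween-20 thus gains little release while potentially collapsing survival. It follows that detergent and lysis incubation should both be zero.

Release begins during thawing, so thaw directly in 1 mL of cold buffer (75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂, 0.01% BSA). Shear also reduces survival, so stop after a minute with scissors and 30 seconds apiece with a P1000 and a P200.

Debris blocks channels, which requires straining at 40 µm and then 20 µm. To preserve recovery, rinse with 1 mL of buffer. Add 3 mL of salt-Tris wash containing 40 U/mL RNase inhibitor, spin cold at 500 g for five minutes, and resuspend in 300 µL.

This reasoning does not establish optimal timings. In a stained pilot, trapped nuclei indicate poor release, whereas ruptured ones indicate poor survival.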